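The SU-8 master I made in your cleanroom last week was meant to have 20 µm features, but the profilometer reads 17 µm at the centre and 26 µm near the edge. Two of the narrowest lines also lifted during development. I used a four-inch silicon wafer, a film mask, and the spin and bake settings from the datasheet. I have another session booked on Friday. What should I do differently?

Your main problem is probably edge bead, which also holds the mask off the resist and spoils narrow lines. Underexposure or poor adhesion would then explain the lifting.

Before Friday, profile the old master in four directions. A thick rim all round means edge bead, a slope across the wafer means a tilted hotplate, and a gradual bowl suggests poor spreading or too short a spin.

I would then make these changes:

- Clean the wafer, dehydrate it at 200 °C for 10 to 15 minutes, and coat as soon as it cools. Add oxygen plasma if available.
- Dispense about 4 mL of room-temperature resist centrally, spread at 500 rpm for 10 seconds, and spin for 30 to 45 seconds. If the centre still comes out at 17 µm, reduce the speed by about 20%.
- Remove the outer 3 to 5 mm of resist with edge bead remover while spinning slowly. Rest the wafer, covered, for 5 to 10 minutes, then soft bake on a hotplate checked with a spirit level.
- Expose in hard or vacuum contact with the printed side against the resist. Film absorbs some UV, so try 1, 1.25, 1.5 and 2 times the datasheet dose, and choose the lowest that holds the lines.
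- Post-exposure bake for a minute at 65 °C, ramp to 95 °C for the datasheet time, and cool slowly to limit stress.
- Develop gently until just clear, rinse with isopropanol, and dry with light nitrogen. A white film means it needs a little more developer.

Bring three wafers and use the first for the thickness check and dose series, uncovering one quadrant at a time. If higher doses save the lines, exposure was the cause. If they lift at every dose, put down a 2 to 5 µm layer of SU-8 first, flood exposed and baked. For lines below about 10 µm, consider a chrome mask, and keep critical features near the centre.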